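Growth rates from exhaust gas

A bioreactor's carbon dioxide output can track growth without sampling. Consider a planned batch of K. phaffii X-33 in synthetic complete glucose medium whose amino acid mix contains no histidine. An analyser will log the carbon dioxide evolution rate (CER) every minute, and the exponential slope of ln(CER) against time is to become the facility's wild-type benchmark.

Frequent logging cannot correct for the medium. X-33 grows more slowly in synthetic complete medium lacking histidine, so this benchmark risks being too low. Run replicate batches with and without histidine, and do likewise for the ancestral strain CBS7435 (Y-11430). Assess lag separately, and fit slopes only where CER is proportional to biomass. Improvement in X-33 alone identifies a limitation specific to it.

Supplementation leaves its 70-plus background mutations in place. Adopt CBS7435 as the lineage's benchmark, and report X-33 under its own name, with histidine supplied unless the batches show no advantage.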